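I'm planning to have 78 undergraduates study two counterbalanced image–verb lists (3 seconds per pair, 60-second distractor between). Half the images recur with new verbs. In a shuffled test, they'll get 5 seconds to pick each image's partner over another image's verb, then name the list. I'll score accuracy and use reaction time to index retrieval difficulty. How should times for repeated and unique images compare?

I'd expect slower responses for repeated images, because each cues two verbs that compete during retrieval. Could familiarity reverse that? Seeing an image twice might speed its identification, but that saving should be small, and it doesn't tell anyone which verb is right. Your foil belongs to another image, so participants still need the association. Leaving the rival verb off the screen softens the competition without removing it, and five seconds should accommodate most responses.

I'd compare correct-trial times within each list, timing the verb choice separately from the list judgement and checking accuracy alongside. On balance, the interference prediction holds, and repeated images should be modestly slower than unique ones.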